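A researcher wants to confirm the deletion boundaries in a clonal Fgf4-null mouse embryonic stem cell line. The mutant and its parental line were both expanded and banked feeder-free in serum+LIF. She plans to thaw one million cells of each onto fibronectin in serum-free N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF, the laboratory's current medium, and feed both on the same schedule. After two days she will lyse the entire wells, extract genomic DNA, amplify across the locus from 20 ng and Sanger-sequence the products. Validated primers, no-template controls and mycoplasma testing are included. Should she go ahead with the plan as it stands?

The result depends on recovering enough DNA, of the right genotype, from each well. The first question is therefore whether the mutant will survive the new medium. FGF4 is the main autocrine signal driving ERK activity in these cells, and its loss impairs entry into differentiation while leaving self-renewal intact. PD0325901 suppresses that pathway in both lines anyway, and CHIR99021 and LIF support their growth. There is no reason to expect a selective collapse of the mutant or to supply FGF4.

Next comes loss during thawing and feeding. Cells moved abruptly out of serum can attach loosely, and rounded colonies may leave with the spent medium, although fibronectin helps to retain them. At roughly 6 pg per diploid cell, one million cells contain about 6 µg of DNA. Even if only a tenth remained, with no division and half the DNA lost in extraction, she would recover 300 ng, enough for fifteen reactions. Unequal recovery would not matter, since each reaction receives 20 ng and the readout is sequence.

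Lysing entire wells also collects any foreign DNA present. Mouse feeders would contribute an intact Fgf4 allele and could make a true null look heterozygous, but both stocks were expanded and banked without them. Any bovine DNA from residual serum will be a trace, diluted by feeding and facing validated mouse primers. DNA from dead cells has the same genotype as that from their surviving neighbours.

Finally, could two days in this medium alter the sequence being read? The inhibitors change transcription and begin to reduce methylation, but neither effect moves a deletion junction, and PCR copies methylated and unmethylated templates into the same sequence. The line is clonal, so there is also no expected mixture of genotypes for a few divisions to reshuffle.

She should go ahead as planned. It is very likely that both wells will supply ample, representative template for confirming the boundaries, and nothing needs adding.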